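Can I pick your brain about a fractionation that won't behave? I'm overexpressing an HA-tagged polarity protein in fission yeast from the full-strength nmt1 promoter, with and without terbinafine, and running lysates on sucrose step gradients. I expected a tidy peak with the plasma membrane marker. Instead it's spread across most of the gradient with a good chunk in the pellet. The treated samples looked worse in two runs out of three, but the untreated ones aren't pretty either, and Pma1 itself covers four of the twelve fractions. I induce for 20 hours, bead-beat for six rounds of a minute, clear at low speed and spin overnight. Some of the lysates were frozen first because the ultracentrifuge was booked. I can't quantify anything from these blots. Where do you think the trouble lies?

I suspect overexpression first. Full-strength nmt1 can saturate membrane binding sites, leaving excess protein to aggregate and pellet. Harsh lysis and freezing probably add smearing, although Pma1 across four fractions isn't unusual.

Switch to nmt41, nmt81 or an endogenous tag. Use fresh lysates, made from spheroplasts or with 20 to 30 second bead bursts separated by cooling on ice. If the centrifuge is booked, freeze cell pellets instead.

First compare untreated high and low expressers side by side. If only your protein sharpens at low expression, you've found the cause. If it still smears, load beneath the gradient and float the membranes, leaving aggregates behind, then quantify percent floating.

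Hold off interpreting terbinafine until then, and always compare against Pma1, since ergosterol depletion can itself shift membrane density.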